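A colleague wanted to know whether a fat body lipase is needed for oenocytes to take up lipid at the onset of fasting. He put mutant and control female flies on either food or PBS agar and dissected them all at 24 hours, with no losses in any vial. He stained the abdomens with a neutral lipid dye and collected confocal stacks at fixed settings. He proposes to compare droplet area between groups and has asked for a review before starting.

The design suits the question, and he can analyse the images he has.

PBS agar causes trouble in prolonged deprivation. Flies may die on it before their reserves require, so survival understates how long those reserves could last, and lipid changes after about day five are missed. For those questions, one would keep the holidic diet's salts, trace metals and buffer in the agar. Here, every fly reached a dissection at 24 hours. That falls well within the first three days or so, when oenocytes normally gain lipid, and no deaths have filtered the sample. A medium that extends life would not be needed to see this response.

He should proceed in the ordinary way.

1. Code the file names so that genotype and feeding state are hidden during measurement.
2. Choose oenocyte clusters from the same abdominal segments in every animal. Outline them carefully, because neighbouring fat body is rich in lipid and would swamp the signal.
3. Apply one thresholding rule to all the stacks, and divide droplet area by oenocyte area.
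4. Average the clusters to obtain one value per fly. Cells from one abdomen are not independent replicates.
5. Confirm that fasted controls have more oenocyte lipid than fed controls, which shows that the treatment and stain worked.
6. Fit a model with genotype, feeding state and their interaction, allowing for vial. The interaction tests whether the mutation changes the response to fasting.
7. Show the individual values and give the effect with its confidence interval, stating the medium, strain, sex, temperature and sampling time.

If the rise is smaller in the mutant, he can report that the lipase contributes to oenocyte lipid accumulation during the first day without food.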